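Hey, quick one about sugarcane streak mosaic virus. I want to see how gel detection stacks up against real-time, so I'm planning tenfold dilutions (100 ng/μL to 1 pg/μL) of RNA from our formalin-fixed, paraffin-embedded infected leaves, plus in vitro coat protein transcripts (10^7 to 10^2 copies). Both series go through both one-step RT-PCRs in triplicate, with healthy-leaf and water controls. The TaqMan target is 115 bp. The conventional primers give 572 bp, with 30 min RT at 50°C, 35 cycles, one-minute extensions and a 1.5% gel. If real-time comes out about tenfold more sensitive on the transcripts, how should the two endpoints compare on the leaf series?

Expect a gap much wider than tenfold on the leaf series, plausibly a thousandfold or more, and the gel may show no band even at 100 ng/μL.

The reason is the fixation. With intact RNA, the different primers and longer product would cost little beyond what your transcript comparison already captures, and a one-minute extension is ample for 572 bp. But formalin fixation and paraffin embedding typically leave RNA in pieces of roughly 100 to 300 nucleotides, with adducts that stall reverse transcriptase. A useful fraction will still span 115 bases, while very few will span 572. Real-time therefore loses some sensitivity, and the conventional assay loses far more, by an amount that depends on your blocks. Your transcripts are intact, so they won't reveal this.

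To compare the detection methods, use RNA from fresh or frozen infected leaves. If the blocks are all you have, use a conventional product of about 100 to 120 bp, for instance from the TaqMan primers, and run it on a 2.5 to 3% gel.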